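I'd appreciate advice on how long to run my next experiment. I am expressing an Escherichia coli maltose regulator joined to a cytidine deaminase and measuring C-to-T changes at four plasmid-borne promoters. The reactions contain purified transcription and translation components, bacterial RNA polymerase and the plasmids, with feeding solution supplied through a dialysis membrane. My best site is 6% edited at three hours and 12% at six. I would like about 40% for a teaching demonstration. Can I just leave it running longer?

The natural first move is to fit a saturation curve and extend the incubation, and here that is the right one.

Such extrapolation is risky when the fusion is expressed in dividing bacteria. Editing there can crest after roughly a day and then drop, probably because heavily edited cells reproduce more slowly. Your mixture contains no cells and does not replicate its plasmids, so edited molecules cannot be outgrown. Go ahead as follows.

1. Estimate the rate from f = 1 − exp(−kt). Your six-hour value gives k = −ln(0.88)/6, or about 0.021 per hour, which agrees with the three-hour value.
2. Solve for the time you need. Reaching 40% takes −ln(0.60)/k, or about 24 hours. Treat this as optimistic, because it assumes constant activity and that every template can be edited.
3. Set up three reactions and keep the feeding solution fresh. Run a deaminase-only reaction and one with no deaminase alongside them.
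4. Remove aliquots at 0, 6, 12, 24 and 36 hours. Stop each by purifying its DNA immediately.
5. Amplify the four promoters with a polymerase that reads through uracil. Many proofreading enzymes stall at uracil and would undercount the edited templates.
6. Sequence the products, score the same base at each time and subtract the no-deaminase background. Check that the fusion gives clearly more editing than the deaminase alone.
7. Refit with f = A(1 − exp(−kt)), letting A describe the plateau, and choose the first convenient time that meets your goal.

The curve may flatten early if the protein loses activity or transcription slows, since the deaminase needs the single-stranded DNA that transcription exposes. If it stalls below 40%, transfer the plasmids into fresh reaction mixture. Running somewhat past the calculated time should preserve or increase the edited fraction.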